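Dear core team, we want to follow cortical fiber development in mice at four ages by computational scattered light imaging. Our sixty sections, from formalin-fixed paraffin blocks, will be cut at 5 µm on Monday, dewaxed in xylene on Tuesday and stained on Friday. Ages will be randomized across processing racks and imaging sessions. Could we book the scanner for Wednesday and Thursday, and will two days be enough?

Batch effects would ordinarily be our first question about a two-day booking, but randomizing the ages answers it.

More important is where the booking falls in your processing sequence. A method without labels relies on the specimen's own variations in refractive index, and each bath that adds or extracts material can change them. Choosing a day thus means choosing how much contrast there will be.

By Wednesday your sections would have neither wax nor stain, and would be almost transparent. In that state white matter tracts can still be mapped, but gray matter orientations can't be told from noise. The cortex could look equally featureless at every age, hiding the development you want to follow. Waiting until after Friday would help only partly, as staining doesn't restore everything.

Please schedule the scans between cutting and dewaxing. Sections still in paraffin scatter strongly and show orientations in gray and white matter alike, probably because the wax makes fibers, including unmyelinated ones, more distinct optically. Cut on Monday, dry the slides without letting the wax melt, and cancel Tuesday's xylene. Instead, bring us two adjacent sections from each age that day. The supporting evidence is sparse, and we wouldn't assume it covers immature cortex, so we'll look for clear peak pairs and directions that match between neighbors. We'll also set the exposure on those waxed sections and time a full rotation in 15° steps, which will tell us whether sixty fit into two days. Keep Friday's dewaxing and staining provisional until you have inspected every cortical map.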